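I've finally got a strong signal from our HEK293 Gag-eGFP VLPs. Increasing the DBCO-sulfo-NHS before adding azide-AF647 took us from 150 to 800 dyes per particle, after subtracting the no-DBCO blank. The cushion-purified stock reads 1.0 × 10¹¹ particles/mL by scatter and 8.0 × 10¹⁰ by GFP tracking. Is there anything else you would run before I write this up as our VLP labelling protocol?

Your two counts differ by a fifth, and that fifth is probably extracellular vesicles (EVs). They can be far more reactive towards this chemistry than VLPs from the same culture. At 800/0.2 = 4,000 dyes each, which is plausible, they would supply your entire signal. Your optimisation may simply have brightened them.

Prepare EVs from a mock transfection grown and harvested on the same schedule. Label them with your final recipe at one fifth of your usual total particle concentration, and measure blank-corrected dyes per EV, E. Your VLP loading is then (800 − 0.2E)/0.8, assuming mock EVs behave like yours. Carry the replicate errors through, including those on the counts.

Next, image GFP and AF647, treating peaks over 200 nm apart as separate objects. Report double positives over all GFP positives, and compare dye brightness between populations, because weak labelling can escape detection. A dye-only share near 20% would indirectly suggest that almost every EV is labelled.

This behaviour is known from just one production system. If both checks show it in yours, try genetic display for the VLPs.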